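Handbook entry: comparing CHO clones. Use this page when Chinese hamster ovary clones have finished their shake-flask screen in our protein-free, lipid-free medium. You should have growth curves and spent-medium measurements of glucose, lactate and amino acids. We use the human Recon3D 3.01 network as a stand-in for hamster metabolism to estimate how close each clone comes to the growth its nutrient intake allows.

1. Shut sinks, demands and uptake of anything except medium ingredients and oxygen. Preserve secretion defaults. Otherwise a triglyceride sink feeds every clone fat that was never in the flask.
2. Add cytosolic oleoyl-CoA + palmitoyl-CoA + stearoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA. This is the essential correction. The network cannot turn real fatty acids into its generic acyl groups, so step 1 alone abolishes phospholipid synthesis and growth.
3. Connect Rtotal-CoA reversibly to Rtotal2-CoA and to Rtotal3-CoA, because these also lack a source.
4. Substitute hamster fatty acid proportions if you have them, since equal shares are a guess. Keep CoA equal on both sides.
5. Maximise a temporary demand for each donor, because the pool needs all four. Choose an octadecadienoyl isomer the model can make, as hamsters cannot synthesise linoleate either.
6. Verify phospholipid formation and growth, then check that closing all uptake prevents ATP and carbon production. Generic metabolites can disguise unbalanced chemistry.
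7. Apply each clone's rates and compare predictions with its growth curve. The patch does not establish that hamster lipid fluxes are correct.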